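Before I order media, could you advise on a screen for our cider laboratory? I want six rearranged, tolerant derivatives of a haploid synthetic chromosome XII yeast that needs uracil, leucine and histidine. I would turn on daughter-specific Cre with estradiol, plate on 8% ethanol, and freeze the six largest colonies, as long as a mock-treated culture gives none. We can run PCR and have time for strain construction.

Your six would probably include unrearranged clones. Under these conditions, only about a quarter of this strain's survivors show PCR changes, even with a blank mock plate, and sequenced negatives are mostly clean.

Use your construction time for a Cre reporter at HO. Set URA3 and LEU2, minus start codons, convergently between opposing wild-type loxP sites. One upstream promoter and start codon should express URA3 before inversion and LEU2 afterward. Induce Cre from a HIS3 plasmid with 1 µM estradiol, starting at 8 hours, and select for three days on medium that both lacks leucine and contains 8% ethanol. You will get few colonies, but most or all will be rearranged.

Since the reporter proves only that Cre was active, compare each candidate with the parent by PCR across the chromosome's loxPsym recombination sites, and sequence any unchanged one you want to keep. To claim that a change confers tolerance, map it through backcrosses and remake it in the parent. For now, freeze six that have confirmed rearrangements and grow again on ethanol.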